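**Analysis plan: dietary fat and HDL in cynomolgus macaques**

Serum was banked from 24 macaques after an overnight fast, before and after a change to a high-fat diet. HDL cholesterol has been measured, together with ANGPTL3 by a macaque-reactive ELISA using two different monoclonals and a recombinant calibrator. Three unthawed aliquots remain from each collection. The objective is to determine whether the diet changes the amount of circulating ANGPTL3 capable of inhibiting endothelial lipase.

**Primary measurement.** The endpoint will be trimer concentration, because inhibition requires trimerisation. In human serum, most ANGPTL3 appears to be full-length monomer, although recombinant standards are mostly trimer. If macaques are similar, the existing ELISA could overstate the active pool more than twofold. The human evidence is limited and may not transfer, so we will check the distribution directly.

**Assay.** One macaque-reactive N-terminal monoclonal will serve as both biotinylated capture antibody and labelled detector. Monomers will give no signal because capture blocks their single epitope. The calibrator will be wild-type macaque protein, with trimer content and mass established by mass photometry. For a 190 kDa trimer, ng/mL divided by 190 gives nM.

**Validation.** The following checks will precede sample testing.

1. Pooled serum will be separated on Superdex 200 and assayed for trimers, total ANGPTL3 and ANGPTL3/8. The new assay should give one early peak. A larger, overlapping peak seen only in the total assay would suggest monomer predominance.
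2. Separate pools will be spiked with wild type or a confirmed trimerisation-defective mutant, such as the counterpart of human L124A, and fractionated. Wild type must raise the trimer peak. The mutant must raise the later total peak while barely changing trimer signal.
3. Immunoprecipitation and blue native PAGE will establish monomer identity, because elution position can mislead.
4. Purified ANGPTL3/8 will be tested for antibody bridging. Any signal will prompt a correction or a different clone.

**Analysis.** We will estimate the mean within-animal change in log trimer concentration, with a 95% confidence interval, and relate individual changes to HDL change. Total ANGPTL3, ANGPTL3/8 and the trimer-to-total mass ratio will be reported at both collections, since diet may alter that ratio.

**Limits.** Larger oligomers will count as trimers, and monomer inactivity is inferred from mutants in vitro. No concentration will be converted to percentage inhibition in vivo.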